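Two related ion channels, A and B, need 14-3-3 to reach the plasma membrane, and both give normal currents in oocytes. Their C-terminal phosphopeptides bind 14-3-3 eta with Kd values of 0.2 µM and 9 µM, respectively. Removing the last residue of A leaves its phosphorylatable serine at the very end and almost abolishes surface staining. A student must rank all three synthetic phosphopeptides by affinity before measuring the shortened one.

Question 1. What ranking follows from scaling the mutant's Kd from its own parent?

Multiplying 0.2 µM by roughly 3 to 25 gives 0.6 to 5 µM. Intact A should therefore bind most tightly, followed by shortened A and then B. An intact motif need not outrank a truncated one.

Question 2. Why does the staining suggest a different order?

An oocyte has to add the phosphate, and the deletion can impair that step too. Occupancy is about f × P/(Kd + P), with f the phosphorylated fraction and P the concentration of excess 14-3-3. Moderate losses in both terms can resemble a knockout, whereas synthesis supplies fully phosphorylated peptide.

Question 3. How can the student test the prediction?

The range has a narrow basis, so she should titrate about 10 nM of each labelled phosphopeptide with 1 nM to 100 µM eta, alongside unphosphorylated controls. She should assess phosphorylation separately with brief kinase reactions and phosphate-affinity gels. If shortened A matches or beats B, affinity alone cannot explain the staining.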